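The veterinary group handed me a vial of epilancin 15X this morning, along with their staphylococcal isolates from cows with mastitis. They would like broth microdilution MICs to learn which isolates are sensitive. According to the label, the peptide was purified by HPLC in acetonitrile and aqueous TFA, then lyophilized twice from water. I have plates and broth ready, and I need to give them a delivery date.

I should allow five extra days. Those dryings from water will have left trifluoroacetate on the peptide. It will be too dilute to trouble the staphylococci, yet it could inflate the MICs enough that I dismiss sensitive isolates.

I'll freeze-dry from 2 mM HCl at least three times, driving off TFA and leaving the chloride. Afterward I'll make the aqueous stock and measure its concentration, since handling loses peptide. I don't know the effect's size in these isolates, so I'll save a little starting powder for a replicated, equimolar comparison.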